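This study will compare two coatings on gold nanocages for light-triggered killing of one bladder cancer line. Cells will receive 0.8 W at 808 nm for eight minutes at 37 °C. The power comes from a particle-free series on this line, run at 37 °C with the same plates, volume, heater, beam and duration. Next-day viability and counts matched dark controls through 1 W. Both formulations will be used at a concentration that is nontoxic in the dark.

We will use 0.8 W as proposed. A power setting needs to be re-established when it was chosen at room temperature and is then applied to warm cells, whose tolerance can be severalfold lower despite little bulk heating. Here, survival was measured directly at 37 °C under the assay conditions, so no further titration or reduction is needed.

Each of three independent experiments will include untreated and laser-only wells, plus particle-only and combined wells for each coating. Unbound particles will be washed away before exposure, and all groups will spend equal time on the heater.

At 24 hours, we will subtract blanks and express metabolic signal relative to untreated wells. Replicate wells will be averaged within each experiment. The primary outcome is the difference in viability between the two combined groups, paired by experiment and reported with a 95% confidence interval. Cell counts and death staining will provide supporting measures.

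As routine quality control, laser-only and particle-only wells must retain at least 90% viability. The report will state irradiance and starting temperature, and its conclusions will apply to cultured cells.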